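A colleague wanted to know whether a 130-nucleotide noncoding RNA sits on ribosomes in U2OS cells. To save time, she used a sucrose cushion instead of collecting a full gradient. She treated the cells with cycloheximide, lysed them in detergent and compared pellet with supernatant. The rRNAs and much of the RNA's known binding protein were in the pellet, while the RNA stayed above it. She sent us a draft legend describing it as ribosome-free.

That legend could mistake an RNA released in the tube for one that was free in the cell. Its partner pelleted without it, which suggests dissociation during lysis or spinning. Cycloheximide stalls ribosomes but does not secure their loose passengers.

She should repeat the experiment with cross-linked cells, expecting to need about 2% methanol-free formaldehyde in serum-free medium for 10 minutes at room temperature. The light doses used for translation factors may still lose the RNA. After quenching with 100 mM glycine and washing in cold PBS, she should sonicate in detergent lysis buffer on ice, five times for 10 seconds at about 30% output. Fixed cells need that force, and their polysomes survive it.

Because this dose comes from one RNA in one line, she should try 0, 0.5, 1, 2 and 3% on 10–50% gradients, where subunits can be distinguished. The right dose is where signal at 40S and heavier, divided by total signal, levels off, or the highest that allows efficient lysis. Wider peaks are acceptable. An unrelated small RNA and an unfixed pulldown will help exclude captured bystanders.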